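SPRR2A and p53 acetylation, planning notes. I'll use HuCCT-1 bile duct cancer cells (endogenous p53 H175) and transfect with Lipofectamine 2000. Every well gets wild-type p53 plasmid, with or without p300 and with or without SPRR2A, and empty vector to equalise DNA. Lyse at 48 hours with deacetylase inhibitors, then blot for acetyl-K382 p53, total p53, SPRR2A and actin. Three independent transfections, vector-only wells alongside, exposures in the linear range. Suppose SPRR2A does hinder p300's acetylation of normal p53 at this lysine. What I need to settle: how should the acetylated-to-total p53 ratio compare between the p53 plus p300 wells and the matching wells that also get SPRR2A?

p300 acetylates K382, so adding it should raise the acetylated-to-total ratio above that of p53 alone. If SPRR2A hinders that reaction, less of the p53 will carry the mark. Dividing by total p53 allows for changes in its expression or stability.

Could the endogenous H175 protein distort this? Both antibodies will detect it, and it can oligomerise with wild-type p53. However, the same mutant background is present in both sets of wells, and the vector-only lanes will show its baseline signal. Mutant protein in untransfected cells could dilute the difference. To cancel or reverse it, SPRR2A would have to increase acetylation of the mutant enough to offset the loss on overexpressed wild-type p53, and nothing here suggests that. The comparison stands.

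The ratio should be lower in the p53 plus p300 wells that also receive SPRR2A, moving back towards the p53-only value. Any reduction without added p300 should be smaller in absolute terms, since those wells rely on endogenous acetyltransferases.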